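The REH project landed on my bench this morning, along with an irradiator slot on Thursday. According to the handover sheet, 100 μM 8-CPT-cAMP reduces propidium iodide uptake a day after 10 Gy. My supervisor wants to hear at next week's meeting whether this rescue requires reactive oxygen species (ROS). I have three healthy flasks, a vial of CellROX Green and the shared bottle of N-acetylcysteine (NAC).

That bottle stays on the shelf. At 10 mM, NAC combined with this agonist can kill a third or more of unirradiated REH cells, seemingly regardless of scavenging. Each looks innocent alone, so I could easily announce ROS dependence by mistake. I'll get vitamin C.

On Tuesday I'll set up vehicle, agonist, ascorbate and both, without radiation. Wednesday's reading decides everything: clear excess death with both means choosing another scavenger.

On Thursday I'll plate those four conditions twice at 4 × 10⁵ cells/mL. Ascorbate goes in at 9:00 and agonist at 10:00, each at 100 μM, and one set gets 10 Gy at 10:45. I'll read CellROX at 12:45, including cells given 50 μM hydrogen peroxide for 30 minutes with or without ascorbate. Quenching peroxide is not sufficient, so the signal must fall in my treated samples too.

On Friday I'll stain and work out killing as 1 − (irradiated viability / matched unirradiated viability). If the agonist reduces killing just as well with ROS suppressed, I'll report evidence against dependence. A weakened rescue would need confirming with a second compatible antioxidant.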